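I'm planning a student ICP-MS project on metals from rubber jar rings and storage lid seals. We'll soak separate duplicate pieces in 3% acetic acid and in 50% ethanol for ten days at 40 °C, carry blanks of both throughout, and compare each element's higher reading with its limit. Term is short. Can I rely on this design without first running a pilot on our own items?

Yes, because your design doesn't require knowing beforehand which liquid is worse. Under those conditions, some elastomers give up far more lead or nickel to ethanol, sometimes over a hundred times more lead, so an item can pass in acid and still fail. Other formulations release more into acid, which is also usually worse for zinc and aluminium. Taking the higher reading covers both outcomes. Have the students trace and repeat any run with raised blanks or mismatched duplicates, and start straight on the main experiment.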